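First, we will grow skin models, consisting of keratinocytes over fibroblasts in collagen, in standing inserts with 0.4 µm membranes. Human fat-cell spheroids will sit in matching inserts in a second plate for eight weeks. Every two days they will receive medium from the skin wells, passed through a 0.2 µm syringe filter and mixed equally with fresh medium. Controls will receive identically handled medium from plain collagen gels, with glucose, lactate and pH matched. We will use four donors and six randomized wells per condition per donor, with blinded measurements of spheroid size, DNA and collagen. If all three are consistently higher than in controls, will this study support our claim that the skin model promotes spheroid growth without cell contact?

More size, DNA and collagen is also what I would expect if fibroblasts joined the spheroids, multiplied and laid down matrix. Could skin cells get there? Over eight weeks, some might escape a standing insert and settle in the surrounding well, although findings on such escape are mixed across labs. But the spheroids occupy a separate plate, and everything transferred passes through a 0.2 µm filter. A fibroblast's nucleus alone is several micrometers wide, so that route is closed. Proteins and small vesicles can pass, but their effects count as signaling without cell contact.

Could the skin model simply change the food supply? Living tissue consumes glucose and releases lactate and acid, whereas a plain gel does not. Those three are matched, however, and the equal share of fresh medium keeps other nutrients at no less than roughly half their starting levels at each feed. Any remaining depletion would tend to slow the treated spheroids, so it is an unlikely source of false growth.

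What about material carried over and then measured as spheroid tissue? Both gels can shed collagen, and both media meet the same filter. Skin cells may add soluble collagen and DNA fragments, but these would be dilute, and passive sticking is a poor explanation for a visibly larger spheroid that also contains more DNA. Swelling or fat storage could increase size, but would leave DNA unchanged. The three measurements together therefore point to added cells and matrix.

Is the replication enough to trust that pattern? Six wells from one donor are not six independent people, so I count four biological replicates. That is modest, but each donor has its own controls, randomization guards against plate position effects, and blinding protects the measurements. A consistent increase across donors would be hard to attribute to one unusual preparation.

Yes, I am fairly confident that this result would support the claim that the skin model promotes spheroid growth without cell contact. The study can go ahead as planned.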